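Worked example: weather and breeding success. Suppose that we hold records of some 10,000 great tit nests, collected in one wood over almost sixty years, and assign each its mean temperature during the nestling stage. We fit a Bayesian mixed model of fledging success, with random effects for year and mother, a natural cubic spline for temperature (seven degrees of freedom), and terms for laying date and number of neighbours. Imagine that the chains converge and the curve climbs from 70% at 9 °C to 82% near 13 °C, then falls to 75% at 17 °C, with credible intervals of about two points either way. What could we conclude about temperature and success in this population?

Fledging success is highest at intermediate nestling temperatures, around 13 °C, after allowing for laying date, neighbours, year and mother. It is about 12 percentage points lower at 9 °C and seven lower at 17 °C, both well beyond the uncertainty.

Could the choice of spline have created that peak? This would be plausible for a small wiggle in sparse data, but here 10,000 nests support a broad rise and fall with narrow intervals on both sides. Seven degrees of freedom can readily follow that shape, and another reasonable choice would probably move the summit only slightly. Although the relationship is observational, both cold and warm nestling periods clearly accompany poorer fledging.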